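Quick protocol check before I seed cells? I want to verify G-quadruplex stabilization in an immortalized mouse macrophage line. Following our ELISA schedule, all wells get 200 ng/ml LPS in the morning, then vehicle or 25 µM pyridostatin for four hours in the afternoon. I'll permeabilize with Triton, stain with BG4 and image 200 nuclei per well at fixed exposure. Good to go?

Not yet. Every cell is pushed into a new state before it meets your compound. A marker that responds well in resting cells can stop responding once another treatment has changed the processes behind it. Your morning LPS is that treatment, and BG4 is the marker, so you will probably see little difference and blame perfectly good pyridostatin.

For reasons still unsettled, LPS given first prevents the BG4 rise in this system. Adding the two together won't rescue it, even though that combination strongly suppresses cytokines, so a flat stain doesn't mean an inactive drug.

Add wells that skip the LPS entirely, and give them vehicle or 25 µM pyridostatin for the same four hours. Run this on three independent occasions, dividing the treated mean nuclear intensity by the vehicle mean each time. Base your verdict on whether that LPS-free ratio stays above one.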